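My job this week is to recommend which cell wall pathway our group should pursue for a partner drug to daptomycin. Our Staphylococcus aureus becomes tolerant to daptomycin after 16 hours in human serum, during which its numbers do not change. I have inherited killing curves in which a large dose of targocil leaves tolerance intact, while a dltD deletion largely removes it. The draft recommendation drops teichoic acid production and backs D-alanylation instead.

The whole ranking assumes that targocil stopped wall teichoic acid (WTA) accumulating, and I see no measurement of that. Its dose was presumably chosen from broth. In serum, even 128 µg/ml of this export inhibitor can leave D-alanylated WTA above the broth baseline. Those curves cannot yet eliminate anything.

First I need cells in which the rise really is prevented. I will set up separate serum cultures with two inhibitors of the first enzyme, TarO, present from start to finish: tarocin A1 at 64 µg/ml and tunicamycin at 128 µg/ml. Tunicamycin can hit peptidoglycan synthesis too, so I will trust only what both show. Alongside them go targocil, serum-only and exponential broth cultures. One serum batch will cover the experiment, and colony counts will tell me whether the doses are sublethal.

Next I will extract WTA from matched cell numbers, quantify it by native polyacrylamide electrophoresis with alcian blue, and measure D-alanine enzymatically in those extracts. For each readout I want (inhibitor − broth)/(serum − broth) close to zero. If it is not, I revise the dose or compound. The support for these doses is narrow, and our strain may differ.

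Only then will I repeat the daptomycin challenge, with every group in serum so that the broth cells face the same protein binding.

The mutant needs care as well. Deleting dltD removes D-alanylation from the outset and can also reduce peptidoglycan accumulation, whereas an inhibitor leaves existing WTA in place. I will measure peptidoglycan by fluorescent D-amino acid incorporation in all groups and add a sublethal fosfomycin culture to block its buildup.

If tolerance persists under both verified TarO blocks, as I expect, the extra WTA is dispensable. If it falls when peptidoglycan accumulation falls, that pathway becomes the stronger candidate. My recommendation will wait for those measurements.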